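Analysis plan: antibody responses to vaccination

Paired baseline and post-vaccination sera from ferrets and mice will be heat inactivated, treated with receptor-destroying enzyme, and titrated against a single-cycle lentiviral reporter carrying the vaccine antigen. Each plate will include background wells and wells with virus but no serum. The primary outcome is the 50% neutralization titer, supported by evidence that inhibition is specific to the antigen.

The control envelope will be qualified separately for each species. RdPro, derived from the feline endogenous retrovirus RD114, will be the first candidate for ferrets, whose sera can inhibit VSV-G nonspecifically even after both treatments. Requiring a flat VSV-G curve could therefore exclude sound samples. Either envelope is reasonable for mice, and we will use VSV-G for convenience.

Because published support is sparse, a pilot will precede any exclusion rules:

1. Several baseline and immune sera per species will be tested against both envelopes with the final cells, backbone, and treatment, including the highest serum concentration.
2. Each virus's infectivity will be calculated as 100 × (serum well − background) / (no-serum well − background).
3. A control will qualify if it remains near 100%, within no-serum replicate scatter, without a dose-dependent trend.

A decline confined to VSV-G will not invalidate a titer when RdPro is flat and baseline serum spares the target. Declines in both controls will prompt checks for cytotoxicity or general inhibition. Qualification will be repeated if the serum source or treatment changes.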